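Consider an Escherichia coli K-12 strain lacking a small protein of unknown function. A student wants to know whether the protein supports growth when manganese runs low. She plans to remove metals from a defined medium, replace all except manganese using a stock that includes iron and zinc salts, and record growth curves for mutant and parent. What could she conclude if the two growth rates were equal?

Start with what the curves measure. In a given medium, define the deficit as D = 1 − (mutant growth rate/parent growth rate). D approaches zero if the protein is unnecessary, but also if an ingredient compensates for its loss.

Iron is such an ingredient for Staphylococcus aureus ΔrsaC. That mutant grows poorly without manganese, iron and zinc, and recovers with 1 µM of either manganese or iron, the latter possibly serving in enzymes that take both metals. E. coli need not behave alike, but equal rates in her medium cannot distinguish the two readings. The steps follow from that ambiguity.

1. Remove the potential compensation. Use a Chelex-treated base without manganese, iron or zinc. One staphylococcal recipe is RPMI with 1% casamino acids, given 1 mM MgCl₂ and 100 µM CaCl₂ after treatment. Check that her parent strain grows in whichever base she chooses.

2. Limit carryover. Preculture overnight in the base and dilute 1:100.

3. Separate the metals' effects. Measure D in the base, with each of the three metals alone at 1 µM, and with her original stock. Include a known manganese-sensitive mutant if she has one.

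4. Compare deficits. A positive D that manganese removes makes the gene a candidate, even if iron removes it too. If iron or the stock shrinks D, work without iron. If D persists with the stock, that medium will serve for this mutant, while others still need an iron-free test.

5. Test specificity, since the base imposes several shortages. Under calprotectin restriction, ask whether deleting manganese import worsens the defect, comparing against the importer-deficient parent. Use defined medium, as rich broth can erase the defect. Look also for a stronger manganese-starvation reporter signal. Normal cellular manganese does not exclude a candidate.

She should therefore begin with the five conditions in step 3, and let them decide the medium for the rest of the project.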